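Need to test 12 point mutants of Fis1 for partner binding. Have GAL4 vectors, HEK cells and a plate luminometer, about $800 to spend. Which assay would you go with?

I'd use a mammalian two-hybrid with dual luciferase readout, which should fit your budget. Remove Fis1's membrane anchor (keep roughly residues 1 to 122 in human) to favour nuclear entry, then fuse it to GAL4 and the partner to VP16. Check that your vectors have mammalian promoters.

In 96-well plates, transfect triplicates with about 30 ng of each fusion, 40 ng of UAS firefly reporter and 2 ng of Renilla. Read at 24 to 48 hours, repeat on three days, and blot the mutants, since unstable ones mimic lost binding.

Try wild type in both orientations against empty vectors before making the mutants. Include N-terminally fused, full-length Fis1, since deleting a tail anchor can erase binding, though anchored Fis1 may not reach the reporter. If neither form gives about fivefold over background, switch to split luciferase with N-terminally tagged, full-length Fis1.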